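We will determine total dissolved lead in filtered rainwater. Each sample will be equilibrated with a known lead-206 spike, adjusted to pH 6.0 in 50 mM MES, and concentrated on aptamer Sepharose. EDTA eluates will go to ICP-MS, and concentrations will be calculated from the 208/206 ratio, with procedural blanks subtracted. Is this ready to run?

A trace solute meets a large surface here, so numerous weak contacts may retain it alongside the intended sites. In dilute buffer, DNA sorbents hold divalent metals whatever their sequence. This misleads anyone who takes recovery as proof of recognition, a claim that calls for loading and washing in 5 mM MgCl₂ and comparison with control DNA.

Your answer, however, comes from an isotope ratio fixed before extraction. Whichever sites catch the lead, they catch spike and sample alike, and accompanying cadmium or cobalt appears at other masses. Go ahead as drafted.

1. Equilibrate samples and blanks with the spike.
2. Load in MES and elute with EDTA.
3. Calculate lead from the ratio and subtract the blank.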